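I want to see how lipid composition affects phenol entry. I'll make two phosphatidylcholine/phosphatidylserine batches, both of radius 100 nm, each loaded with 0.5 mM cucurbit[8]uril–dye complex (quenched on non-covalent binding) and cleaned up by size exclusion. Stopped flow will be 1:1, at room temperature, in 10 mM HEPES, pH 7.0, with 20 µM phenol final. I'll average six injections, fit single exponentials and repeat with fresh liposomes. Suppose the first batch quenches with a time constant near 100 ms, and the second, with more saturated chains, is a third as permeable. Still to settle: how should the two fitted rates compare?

I need to know whether crossing the membrane sets the observed rate, because a slower binding step would make the two batches look alike. Cucurbituril complexes with small aromatic guests typically form at roughly 10⁷ M⁻¹ s⁻¹ or faster. Even using only 20 µM phenol, that gives a relaxation rate of at least about 200 s⁻¹, well above the observed 10 s⁻¹. Binding would have to be more than tenfold slower to compress the difference seriously. Mixing takes a few milliseconds and diffusion over 100 nm takes microseconds, so neither competes.

I also notice that the internal receptor, at 0.5 mM, greatly exceeds the phenol concentration. It soaks up incoming phenol, so more must cross before the interior equilibrates. The fitted rate can therefore be considerably lower than the simple value of 3P/r, and the trace may not be perfectly exponential. That matters for an absolute permeability, but the batches have the same radius, loading and phenol concentration, so the same factor applies to both. With dilute liposomes, external phenol stays nearly constant, and lowering the permeability simply stretches the curve in time.

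I therefore expect the more saturated batch to give about one third of the fitted rate: roughly 3.3 s⁻¹ against 10 s⁻¹, or a time constant near 300 ms against 100 ms, with a similar final fractional quench. I would record it for about 1.5 to 2 seconds and fit both traces over the same number of time constants.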